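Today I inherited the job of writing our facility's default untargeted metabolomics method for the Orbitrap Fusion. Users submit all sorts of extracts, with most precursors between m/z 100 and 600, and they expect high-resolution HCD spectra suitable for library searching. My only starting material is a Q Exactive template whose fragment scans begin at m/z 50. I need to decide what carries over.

Each spectrum arises from fragments transferred together into the Orbitrap, and the Fusion seems to deliver them efficiently only up to about five times the first mass. Keeping 50 would therefore impoverish spectra of precursors over roughly 250. I will use 85, reaching about 425, and capture smaller fragments of light compounds in another injection from 50. Because reports from elsewhere disagree, I will first measure a large standard both ways, with energy and filling fixed, to see whether its heavy ions really strengthen.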